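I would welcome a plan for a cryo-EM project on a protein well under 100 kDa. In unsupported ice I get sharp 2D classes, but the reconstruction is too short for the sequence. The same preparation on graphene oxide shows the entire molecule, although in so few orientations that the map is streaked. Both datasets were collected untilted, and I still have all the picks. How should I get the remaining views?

Go back to every unsupported pick, including the rejects, remove the heavily populated classes of partial molecules, and classify the rest in 2D with more classes. Your short map reflects the majority, which can mask whole molecules lying in the orientations you need.

Use the separately processed graphene oxide averages to recognize the vulnerable region. Keep even tiny classes that show it along with secondary structure, and repeat with different class counts until no new complete views appear. Make this selection in 2D, since 3D classification may separate the populations less accurately. The evidence comes from one protein, so measure your own intact fraction.

If the recovered orientations complement those on graphene oxide, merge the intact sets, remove duplicates and refine. Check directional resolution and helix count, and select more strictly if the region fades. If useful views are scarce, collect more untilted images in thin unsupported ice.

Should the search supply no new views, try a small collection at 30–35°. Tilting sacrifices signal but can help at this size, so continue if the map improves.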